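The protein DYNLL1 recognises three residues on its partner but holds about eight. Mutate a phosphorylation site beside those three and binding can weaken, probably through a lost contact, while you assume that the missing phosphate explains everything.

Similarly, a mutation meant to stop the kinase BRAF from pairing also reduces its affinity for some drugs, so their effects look more dependent on pairing than they may be. Neither tool is as selective as its label.

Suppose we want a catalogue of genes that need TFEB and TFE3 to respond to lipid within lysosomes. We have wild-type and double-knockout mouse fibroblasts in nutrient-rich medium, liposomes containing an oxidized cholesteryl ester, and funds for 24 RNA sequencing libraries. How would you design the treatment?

Our tool, too, may break a prerequisite along with its target, and so exaggerate the target's importance. For partner or drug binding, read lipid uptake. If that drops, even genes controlled by unrelated factors could stay quiet and enter our catalogue falsely.

These knockouts needn't be starved to show such a deficit. They can accumulate less dextran and no detectable extra cholesterol from liposomes, so silence may mean failed delivery. Results across labs are inconsistent, so start by measuring uptake yourself.

Try several concentrations, reaching higher in the knockout. Wash, quantify the ester by mass spectrometry, normalize to protein and subtract vehicle values. Then sequence cells with matching loads at one shared time, giving each dose its own vehicle control.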